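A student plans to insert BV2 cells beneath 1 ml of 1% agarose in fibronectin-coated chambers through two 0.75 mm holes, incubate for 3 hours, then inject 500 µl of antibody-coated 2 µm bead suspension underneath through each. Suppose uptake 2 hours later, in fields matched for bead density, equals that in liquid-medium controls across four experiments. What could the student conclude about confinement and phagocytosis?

The volumes deserve a look, because confinement requires the gel to stay within a few micrometres of the floor. Two 500 µl injections put 1 ml beneath a gel that is itself only 1 ml. Assuming a chamber of roughly 4 cm², that is a layer about 2.5 mm deep, against cells roughly 10–15 µm tall.

Much of the liquid might escape through the holes or around the edges, but retaining just 1% would leave an average gap of about 25 µm. Agarose at 1% is barely denser than medium, so little weight drives it back down, and an already hydrated gel won't soak up that volume. It will probably stay lifted for much or all of the 2 hours. Matching bead density doesn't correct this.

The student therefore couldn't conclude that confinement has no effect on phagocytosis. Equal uptake most likely means that both groups met the beads unconfined. I'd deliver concentrated beads in a few microlitres, or place them on the surface before adding the gel, then use confocal z-stacks to confirm that the cells stay flattened throughout uptake.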